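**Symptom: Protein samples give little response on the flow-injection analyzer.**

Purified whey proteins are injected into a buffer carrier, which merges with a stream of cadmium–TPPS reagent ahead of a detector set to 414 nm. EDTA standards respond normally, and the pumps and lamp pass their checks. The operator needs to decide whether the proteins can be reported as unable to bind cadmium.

**Remedy:** Rerun the samples with SDS in the reagent, starting at 0.1%, and record the earlier injections as inconclusive. Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, and let the 432 nm band develop before adding detergent.

**Likely cause:** Dye that has lost its cadmium can attach to protein and absorb at longer wavelengths, so the detector misses it. SDS suppresses this attachment. EDTA standards look normal because they contain no protein, and injecting more sample will probably deepen the masking.

**Verification:** The carrier dilutes the SDS and may alter the pH, so test at your actual flow ratio. Scan cadmium-free dye with and without protein, each with and without SDS. Keep the lowest SDS level that holds the peak at 414 nm at your heaviest protein load. Confirm that the complex stays stable and that protein spiked with EDTA responds.

**If nothing changes:** Weak, slow or detergent-sensitive binders can still escape this lightly tested recipe. Check important samples by isothermal titration calorimetry without dye or SDS.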